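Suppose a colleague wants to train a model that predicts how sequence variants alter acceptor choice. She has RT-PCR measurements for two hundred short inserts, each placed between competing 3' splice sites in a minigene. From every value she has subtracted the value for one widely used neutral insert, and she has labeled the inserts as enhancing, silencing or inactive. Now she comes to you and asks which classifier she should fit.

Ask first where her zero came from, because any classifier will learn the errors in her labels. That insert may have earned its reputation just by lacking exonic enhancers and silencers. But there are hundreds of intronic motifs, only five to seven bases long, and in this position most tend to suppress the intron-proximal site. If her reference holds one, true silencers get labeled inactive and inert inserts get labeled enhancing. Cross-validation won't warn her, since the held-out labels share the offset.

So send her back to the bench. She should check six to nine unrelated, length-matched controls, junctions and all, for both exonic and conserved intronic motifs. Then she should transfect each in triplicate, because some inserts shift splicing with no recognizable motif. For each, she calculates distal product over total product. She reclassifies, and reports, those with both a motif and the predicted shift, and averages the rest. Now she can relabel, flagging calls that fail against her most suppressive remaining control. How biased was the original? Only this measurement, in her reporter, can tell her.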